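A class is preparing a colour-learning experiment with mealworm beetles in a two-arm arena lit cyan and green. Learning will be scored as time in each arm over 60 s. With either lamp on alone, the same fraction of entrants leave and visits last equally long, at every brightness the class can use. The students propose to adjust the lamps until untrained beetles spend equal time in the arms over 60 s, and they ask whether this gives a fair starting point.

Question 1. Under what conditions can equal time conceal a preference?

Answer. It can do so when one light holds animals longer than the other. Ignoring switching, equal time requires pA × dA = pB × dB, where p is the fraction entering and d is their mean stay. The light with longer stays tends to be dimmed until fewer animals enter it first. An experiment that then scores first choices, or uses a shorter window, starts with a bias against that light.

Question 2. Do those conditions apply to these beetles?

Answer. They do not. Leaving fractions and visit lengths are the same for both colours across the usable brightness range. With dA equal to dB, equal time implies roughly equal entry, so there is no advantage in staying for the dimmer to offset. The class will also score the same readout over the same 60 s used for calibration. Matching on time is the right approach, and there is no reason to change colours or to match on first entry instead.

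Question 3. How should the class carry out the match?

Answer. They should keep trials at 60 s and present the pair at several intensity ratios, swapping sides between beetles. For each beetle they calculate (tCyan − tGreen)/(tCyan + tGreen), where t is time in that arm. They fit this index against log ratio and set the lamps where the fit crosses zero.

Next they test fresh beetles and accept the setting if the confidence interval lies inside a margin fixed in advance, for example −0.15 to 0.15. The same recordings provide a routine count of first entries and a plot of occupancy each second, both of which should be about even. Training can then go ahead, with controls receiving the same light exposure so that familiarity with a colour is not mistaken for learning.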